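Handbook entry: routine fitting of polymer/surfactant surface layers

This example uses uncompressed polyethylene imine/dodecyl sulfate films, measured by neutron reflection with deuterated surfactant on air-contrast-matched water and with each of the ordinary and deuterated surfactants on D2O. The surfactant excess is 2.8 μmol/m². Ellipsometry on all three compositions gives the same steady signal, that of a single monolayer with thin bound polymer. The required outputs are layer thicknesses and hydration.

1. Check for material below the bound polymer, because bilayer patch coverage can vary with isotopic composition. Here every composition shows only a monolayer, and the excess is below the full-monolayer value of about 4.2 μmol/m².
2. Fit all three curves with one set of chain, headgroup and polymer parameters, since there are no patches to treat separately.
3. Require equal molar amounts of chains and headgroups, because each molecule supplies one of each.
4. Inspect the residuals to confirm the fit, then report the shared thicknesses and hydration as usual.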